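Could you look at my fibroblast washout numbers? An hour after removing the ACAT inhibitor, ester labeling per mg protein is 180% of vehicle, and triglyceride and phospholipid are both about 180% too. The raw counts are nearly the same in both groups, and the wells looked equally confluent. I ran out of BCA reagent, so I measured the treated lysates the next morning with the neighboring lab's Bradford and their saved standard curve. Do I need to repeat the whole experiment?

Probably not. The 180% is almost certainly coming from the protein measurements. Your raw counts match, the wells looked alike, and all three lipids rose by the same factor, which is what a wrong denominator does. The treated lysates only had to read about 56% of the vehicle value to produce this. Bradford and BCA respond differently to the same lysate, detergent can interfere with Bradford, and a saved curve doesn't account for your buffer or that day's reagent.

Re-assay the leftover lysates from both groups together on one BCA plate, in duplicate or triplicate, with fresh BSA standards made in your lysis buffer. Bring them to room temperature and mix thoroughly first, since protein may have settled or precipitated in storage. Bradford is also fine if your buffer is compatible and both groups share a fresh curve. Don't apply a conversion factor to the existing readings. I expect all three lipids to come back near 100%.

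You can check right now by dividing ester counts by phospholipid counts for each well, which bypasses protein altogether. From your numbers, that ratio should be about equal between groups. If no lysate remains, report it alongside counts per well and explain why you dropped the protein normalization. You would only need to repeat this run if you require values per mg and can't remeasure them. If a proper re-assay still shows much less protein in the treated wells, check cell numbers in parallel wells next time, since confluence is a rough guide.

As it stands, the result suggests that esterification is back at the vehicle rate an hour after washout, with no selective overshoot. That reading depends on the inhibitor having worked beforehand, so include wells kept in inhibitor through the pulse in your next replicate if you didn't have them here.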